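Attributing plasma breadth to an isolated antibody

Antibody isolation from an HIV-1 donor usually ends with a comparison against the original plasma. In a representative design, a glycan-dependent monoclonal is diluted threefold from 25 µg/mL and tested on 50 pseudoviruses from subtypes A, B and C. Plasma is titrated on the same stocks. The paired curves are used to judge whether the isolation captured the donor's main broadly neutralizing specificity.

Curve height determines the appropriate endpoint. An antibody may share the plasma's target yet saturate below 50% on most viruses, in which case IC50 coverage wrongly excludes it.

Model inhibition as T/[1 + (m/c)^h], where c denotes concentration, m midpoint, h slope and T an unconstrained plateau. Nearly complete curves warrant IC50. Several plateaus near or beneath 50% warrant absolute IC20 panel-wide, calculated as m × [20/(T − 20)]^(1/h). Sensitivity requires T above 20 and reproducible, dose-dependent inhibition reaching 20% within the series.

This threshold is provisional and needs local validation. Under identical conditions, an irrelevant antibody must yield no IC20 and weak neutralizers must not appear broad. Raise it to clear control scatter, never to improve agreement.

Shared specificity predicts matching sensitivity calls and a strong inverse Spearman correlation with plasma ID50, with resistant viruses tied at lowest potency. Epitope mutants that escape both samples provide independent confirmation.

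Reports should list individual maxima and IC20, IC50 and IC80 breadth. A match does not establish protection, and plasma titers on low-plateau viruses require additional antibodies, possibly stronger clonal relatives.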